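Dithiothreitol (DTT), the usual way to set the minimum when calibrating the peroxide sensor HyPer7, can leave the sensor more oxidised instead. In transiently expressing Nicotiana benthamiana leaves, 10 mM DTT lowers the wild-type ratio but raises it within three minutes in the cytosol and plasmodesmata of salicylic-acid-depleted NahG plants. It also raises the ratio at wild-type plasmodesmata carrying targeted ascorbate peroxidase (APX). Calibrating each group against its own DTT reading then gives these tissues a falsely high minimum, which understates their oxidation and can create differences between genotypes. In NahG, near-normal resting ratios in both compartments give no warning.

A possible explanation is that DTT pushes a strained redox buffer into generating oxidants. It could instead react with something the transgenes introduce, such as catechol or haem.

Do not use DTT as the minimum in those tissues. In other mutants, transgenic lines or stressed plants, the reversal is not established, so run a cheap control. Infiltrate matched leaves of several plants with water or 10 mM DTT, and compare raw ratios (R = F488/F405) at three minutes.

Where DTT clearly lowers the ratio, as in unstressed wild-type N. benthamiana without added APX, it remains a usable operational minimum. A drop does not show full reduction, however: targeted APX lowers wild-type cytosolic and chloroplast ratios further. Comparisons of raw or mock-normalised ratios need no change, because no DTT reading enters them.

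If DTT fails to lower the ratio in any group, compare genotypes using raw ratios or ratios relative to wild-type mock. If you need a minimum, first try APX targeted to the sensor's compartment, without DTT. It lowers the ratio about as far as DTT does at wild-type plasmodesmata, but is not established as a calibration standard, so confirm that it lowers the ratio in your genotype against a control lacking the enzyme.

With a valid minimum, one way to scale readings is 100 × (R − Rmin)/(Rmax − Rmin). Take Rmax from 10 mM peroxide at three minutes in tissue without added APX, which suppresses the plasmodesmal response. Treat this as an operational index, since that dose does not saturate the wild-type cytosolic sensor. Do not assume genotypes share a maximum either: NahG peroxide responses are larger in the cytosol and much smaller in chloroplasts.

Before calibrating, compare DTT with mock in every genotype, compartment and condition, and accept it as the minimum only where it clearly lowers the ratio.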